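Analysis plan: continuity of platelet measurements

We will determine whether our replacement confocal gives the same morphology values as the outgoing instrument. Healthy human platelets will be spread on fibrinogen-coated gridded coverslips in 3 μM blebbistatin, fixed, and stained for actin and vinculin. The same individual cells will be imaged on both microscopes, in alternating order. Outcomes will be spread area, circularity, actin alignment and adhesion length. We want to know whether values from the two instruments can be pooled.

Confocal morphology misleads when it is used to conclude that a treated platelet has an intact cytoskeleton. In human platelets on fibrinogen, mild myosin inhibition loosens actin bundles and vinculin clusters and dims myosin clusters while the cells keep their usual shape. A comparison of treated with untreated cells can therefore conceal a real structural difference.

Here, both members of every pair are images of one fixed cell. Whatever the drug has done to pulling, crosslinking or protein recruitment is identical on the two microscopes, so there is no biological difference to conceal. An ordinary agreement analysis answers the question.

We will match cells by grid position and apply the same segmentation procedure to both images. For each outcome, we will plot the paired difference against the pair's mean and calculate the mean bias and 95% limits of agreement. Acceptable limits will be set before imaging. We will pool each outcome whose limits fall within that tolerance and report the others separately by instrument.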